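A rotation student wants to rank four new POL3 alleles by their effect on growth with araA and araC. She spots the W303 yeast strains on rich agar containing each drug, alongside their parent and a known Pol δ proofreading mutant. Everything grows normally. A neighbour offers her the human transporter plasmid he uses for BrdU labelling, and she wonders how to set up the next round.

Question 1. Would the plasmid address the main obstacle?

It would not. The drugs are inactive chiefly because yeast is poor at attaching their first phosphate. On defined medium with thiamine, adenine, uracil and leucine left out, the cells' own uptake is enough.

Question 2. What should she build?

She should integrate human adenosine kinase (ADK) and human deoxycytidine kinase (DCK) at LEU2, make the strains prototrophic and move to that medium. ADK is intended for araA, which DCK handles rather badly, and DCK for araC. The pair suffices, but those individual roles are inferred from substrate preferences. Single-kinase strains would let her test them.

Question 3. When can she trust her ranking?

She first needs doses that hold back the engineered proofreading mutant but leave the engineered parent growing. She should titrate from roughly 10–20 μM, include kinase-free cells and track threefold dilutions for five days. Blots must show even expression of both enzymes, and gemcitabine should inhibit the known mutant and parent similarly.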